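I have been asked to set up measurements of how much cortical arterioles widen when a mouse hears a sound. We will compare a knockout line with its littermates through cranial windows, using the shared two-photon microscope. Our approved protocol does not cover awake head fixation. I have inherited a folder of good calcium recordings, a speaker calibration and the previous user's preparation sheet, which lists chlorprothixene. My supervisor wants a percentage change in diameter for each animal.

These numbers arise at the end of a chain. Sound activates neurons, local signals relax arteriolar smooth muscle, and the microscope records a wider vessel. A drug can break the chain at the muscle and leave the neurons responding. Chlorprothixene may do just that, since it can nearly eliminate dilation while wide-field calcium appears healthy. Those good recordings therefore tell me nothing about whether the sheet suits my job. If I copied it, both genotypes might give flat traces, even with long stimuli.

My main decision, then, is to leave that sedative out completely and use isoflurane alone, with a short induction and maintenance near 1% for everyone. I had worried about vasodilation, but there should be little at rest with this dose. I expect a delayed response of normal or greater size. I must not let the vaporiser creep past about 1.5%, where responses are said to shrink.

On each imaging day, I will wait for a steady resting diameter, then use intrinsic imaging at two wavelengths to locate the active patch and identify its arteries. I will sample comparable widths and depths in each genotype, because mismatches could masquerade as timing differences. My starting stimulus will be white noise at 80 dB, lasting 2 seconds. Anaesthetised pilots will tell me where to search for the peak and how long to wait between trials.

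From each averaged trace, I will take 100 × (peak diameter − baseline diameter) / baseline diameter, and also record the baseline, onset time and peak time.

I should not take this on trust, as the evidence is sparse and varies between labs. My acceptance test is that littermate dilation stands well clear of silent-trial fluctuations. If it is weak and the vessels already look enlarged, I will review the isoflurane level. I will also label the results as anaesthetised responses, because they cannot establish normal awake coupling.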